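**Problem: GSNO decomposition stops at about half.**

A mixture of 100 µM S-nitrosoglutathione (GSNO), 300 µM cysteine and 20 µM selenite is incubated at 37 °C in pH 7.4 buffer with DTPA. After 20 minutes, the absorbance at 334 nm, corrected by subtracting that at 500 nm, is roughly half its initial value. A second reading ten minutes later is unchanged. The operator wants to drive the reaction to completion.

Most people first add more selenite, which can make the result look worse. This mixture has probably already finished reacting. GSNO can vanish in about five minutes, after which secondary products build a stable absorbance that survives the 500 nm correction.

**Remedy:** Leave the recipe unchanged and watch the early minutes.

1. Scan GSNO alone, add selenite followed by cysteine, and take full spectra at 30-second intervals for half an hour.
2. Locate the lowest value of A = A334 − A500. Loss of the 334 nm band, followed by rising raw absorbance near 480 nm, indicates decomposition followed by product formation.
3. Report (A_start − A_min)/A_start and the time of that low point. Any rebound makes this a lower bound. Do not convert the late readings to percentages.

A cysteine and selenite mixture without GSNO can expose the product signal, but it may not be valid as a subtraction blank. If a distinct 334 nm band persists throughout, the reaction may really be incomplete, so check whether enough thiol was present.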